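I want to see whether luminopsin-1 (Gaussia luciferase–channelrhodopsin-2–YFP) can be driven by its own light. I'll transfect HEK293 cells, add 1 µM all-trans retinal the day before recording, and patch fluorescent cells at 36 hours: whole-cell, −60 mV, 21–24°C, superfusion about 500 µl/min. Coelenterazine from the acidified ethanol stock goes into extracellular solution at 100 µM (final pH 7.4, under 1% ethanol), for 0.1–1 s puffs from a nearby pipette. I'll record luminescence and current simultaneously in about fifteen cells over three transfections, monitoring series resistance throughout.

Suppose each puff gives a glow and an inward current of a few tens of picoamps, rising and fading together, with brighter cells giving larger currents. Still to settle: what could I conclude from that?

Channelrhodopsin recording was established with bright external illumination, and it relies on a retinal-loaded channel in the plasma membrane receiving enough blue excitation. Retinal is supplied here, and Gaussia emission near 480 nm overlaps well with channelrhodopsin-2 absorption. The luciferase needs only coelenterazine and oxygen, so it can work outside the cell. Its total output is far weaker than a lamp's, but it is tethered within nanometres of the channel. Weak activation is therefore plausible, and tens of picoamps is a small fraction of the hundreds or more typical under strong illumination.

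The main alternative is a response to the puff itself. HEK293 cells have endogenous acid-sensing channels, which makes an acidified stock relevant, but the final pH of 7.4 removes that trigger. Ethanol below 1% is unlikely to produce appreciable current in these cells. A pressure artefact should follow the puff and would have little reason to track the glow's decay or grow with cell brightness.

A direct action of coelenterazine or its oxidation product also deserves consideration, since substrate availability could link the two time courses. However, a substrate effect on the host membrane should not scale with luciferase output. A product effect could, but it would require an additional, unestablished conductance mechanism when a blue-sensitive channel is already attached to a blue emitter. Voltage error is negligible, as 50 pA across 10 MΩ gives only 0.5 mV.

The reasonable conclusion is that luminopsin-1 can be driven by its own bioluminescence, giving a modest inward current in HEK293 cells. Coelenterazine puffs on cells expressing luciferase without a functional channel would confirm the attribution, and a saturating blue flash would show what fraction of the available current is recruited. The result would not distinguish photon absorption from resonance energy transfer, or establish that the current is enough to fire neurons.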